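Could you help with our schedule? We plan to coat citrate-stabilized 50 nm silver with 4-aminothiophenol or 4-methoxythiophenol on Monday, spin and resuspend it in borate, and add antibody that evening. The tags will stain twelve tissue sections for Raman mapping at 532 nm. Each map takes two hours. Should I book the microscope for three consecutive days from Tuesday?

Your timetable assumes that the particles stay suspended while their surface layer is exchanged. When a suspension depends on electrical repulsion, a label that displaces the charged layer can let particles stick together, however polar that label is.

Your thiols will displace citrate before any antibody arrives, so Tuesday could find you with sediment, or with depleted tags whose faint maps suggest scarce antigen.

On citrate gold, stability follows the substituent's Hammett constant, σp, rather than its hydrophilicity. Electron-withdrawing groups preserve negative charge, whereas amino precipitates the colloid and methoxy loses most of it on centrifugation. For silver this is only a suspicion, so schedule a pilot first.

Shortlist reporters with strongly positive σp, then choose by spectrum. Nitro (0.78) and cyano (0.66) give well-separated bands. Coat small portions with these and your original pair, starting at about 4 µM thiol, then spin and resuspend them. Compare colour, absorbance at the silver peak and zeta potential with identically handled uncoated silver. Book your three days once two reporters match that control and give distinguishable spectra.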